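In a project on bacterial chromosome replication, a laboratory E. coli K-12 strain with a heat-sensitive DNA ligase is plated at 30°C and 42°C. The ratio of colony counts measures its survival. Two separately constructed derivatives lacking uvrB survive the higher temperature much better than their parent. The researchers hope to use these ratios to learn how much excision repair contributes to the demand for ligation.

A colony appears at 42°C when its founding cell has enough ligase activity to meet its needs. Supply is roughly the amount of enzyme multiplied by the activity of each molecule. Survival can therefore rise through more enzyme, better enzyme, or reduced need. The proposed interpretation concerns only the last, but counts cannot distinguish the three.

Now consider the history of the plated cells. Each derivative went through many generations during construction. Defective ligation can promote mutations, and any mutation that preserves an unstable ligase may be favored even at 30°C. A second construction repeats those conditions, so it can repeat the outcome without uvrB being responsible.

It follows that enzyme amount must be measured first. Grow wild type, parent, and both plated derivatives at 30°C, shift to 42°C long enough to deplete the parent's ligase, and immunoblot alongside a loading control. If a derivative keeps more ligase than the parent, its survival cannot be converted into an estimate of demand. Report it as rescue associated with recovered enzyme. If even the parent retains its protein, the defect probably lies in activity, and genetics must settle the matter.

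The remaining tests follow from what reduced demand predicts. Removing another excision repair gene, such as uvrC, should also help, whereas uvrD is a poor choice because it has other major roles. Newly made double mutants should show the benefit routinely. Bacteria offer no tetrads, so examine fresh transductants promptly and blot any exceptional survivors. Depleting ligase with a degron should reveal the interaction independently.

Finally, rescue should accompany the deletion into a clean parent and disappear when uvrB is supplied. Together with sequencing the ligase allele, these tests separate acquired suppressors, including those invisible on a blot, from effects of the deletion itself. Only persistently low ligase together with consistent genetics supports a role for excision repair.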